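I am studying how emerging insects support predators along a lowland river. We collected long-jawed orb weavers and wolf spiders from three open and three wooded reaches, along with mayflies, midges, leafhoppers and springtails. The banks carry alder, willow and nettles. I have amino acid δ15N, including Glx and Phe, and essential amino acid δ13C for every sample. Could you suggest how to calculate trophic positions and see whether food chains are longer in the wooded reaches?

Your predators are all spiders, and that changes the calculation. The usual equation assumes that each trophic step widens the Glx−Phe δ15N difference by about 7.6‰, but spiders appear to add only about 1.9‰. You would place them about 0.75 of a level too low at every reach. Dividing everything by 1.9 also fails, because the insects beneath them fractionate normally. The spider's step needs its own term.

1. Use essential amino acid δ13C to estimate f, the algal fraction of protein, for each animal. Confirm that the mayflies and midges depend on algae, and count any litter-derived share as terrestrial. An error of 0.1 in f moves trophic position (TP) by about 0.15.

2. Calculate the producer baseline as β = 3.4f − 8.4(1 − f).

3. For spiders, use TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64.

4. For prey, use TP = 1 + (δ15N_Glx − δ15N_Phe − β)/7.64 with their own f. Do not tune β to put them at 2, since that erases real omnivory and microbial steps.

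5. Propagate errors in f and the measurements, with standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

6. Check the 1.89, because evidence for it is thin, particularly for web builders. Within each of the algal, plant and litter channels, subtract the lowest prey's Glx−Phe difference from the spiders'. This gives a noisy upper bound, and values well below 7.6‰ argue against the usual constant.

7. Confirm that spiders sit about one level above their diet-weighted prey, then compare reaches.

A different spider constant would move all your spider estimates equally, leaving the contrast between reaches intact. Wherever spiders eat other spiders, you will still undercount the chain.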